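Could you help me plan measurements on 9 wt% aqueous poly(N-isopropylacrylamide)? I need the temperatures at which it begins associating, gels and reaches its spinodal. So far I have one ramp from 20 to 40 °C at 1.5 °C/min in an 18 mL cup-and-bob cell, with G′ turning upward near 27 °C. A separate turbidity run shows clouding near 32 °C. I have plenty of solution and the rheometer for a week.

Settle the heating rate first, because every ramp temperature depends on it. You might expect 27 °C to be too high because the sample lags, but it could be too low. Reading minus sample temperature is roughly heating rate × (sample lag time − sensor lag time), so a sensor trailing your liquid by 40 seconds would read 1 °C low. This explanation is plausible but untested, and results vary among laboratories, so establish the direction in your cell.

1. Run 0.2, 0.5, 1 and 2 °C/min at 5 rad/s and a strain in the linear range. Use fresh portions or long cold holds, since associations dissolve slowly.

2. Plot the G′ onset against rate and accept only the slow range where it stops moving. Go slower if necessary, and check the offset with a thermocouple in the liquid. Don't borrow a correction from turbidity, which can shift the opposite way.

3. At an accepted rate, confirm that the onset is unchanged over 1–30 rad/s. Report it as a pre-gel onset, which can precede gelation by a few degrees.

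4. Run isothermal frequency sweeps above the onset. The gel point is where tan δ is independent of frequency. Calculate n = 2δ/π there, with δ in radians. On slow ramps, use the crossing of G′/cos(nπ/2) and G″/sin(nπ/2). The raw crossover can read several degrees high when n is well above 0.5.

5. Provided gelation precedes clouding, plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. Fit only the last straight stretch between the gel and cloud points, because growing clusters alter the earlier slope. Extrapolate to zero and take the reciprocal of that 1/T value as the spinodal.

6. Compare this with the local G″ minimum on a slow ramp, since fast heating can erase it. Treat the spinodal as an estimate, as scattering may give a somewhat different value.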